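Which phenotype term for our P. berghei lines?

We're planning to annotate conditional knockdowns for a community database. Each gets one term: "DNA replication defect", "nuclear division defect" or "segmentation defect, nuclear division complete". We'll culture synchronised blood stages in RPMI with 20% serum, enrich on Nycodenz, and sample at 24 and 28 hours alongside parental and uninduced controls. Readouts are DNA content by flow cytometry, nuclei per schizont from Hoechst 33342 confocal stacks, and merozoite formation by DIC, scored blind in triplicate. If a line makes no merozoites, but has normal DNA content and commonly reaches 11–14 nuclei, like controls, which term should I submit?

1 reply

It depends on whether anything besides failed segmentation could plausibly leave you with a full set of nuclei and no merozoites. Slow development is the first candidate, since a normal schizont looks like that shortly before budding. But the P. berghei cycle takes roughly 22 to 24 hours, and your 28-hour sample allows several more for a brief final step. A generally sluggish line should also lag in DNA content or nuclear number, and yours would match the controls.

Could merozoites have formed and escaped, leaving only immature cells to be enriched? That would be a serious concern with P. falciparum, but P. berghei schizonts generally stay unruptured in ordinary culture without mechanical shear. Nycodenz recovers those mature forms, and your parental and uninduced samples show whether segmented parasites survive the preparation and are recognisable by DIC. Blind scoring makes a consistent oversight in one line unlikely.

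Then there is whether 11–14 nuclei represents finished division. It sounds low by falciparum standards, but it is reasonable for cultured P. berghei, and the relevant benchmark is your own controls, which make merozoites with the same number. But are you counting the same thing in both? Hoechst shows DNA, and Plasmodium segregates its chromosomes inside an intact envelope, with the last nuclear division accompanying segmentation. In a segmented control, each spot is a nucleus. In an arrested cell, two spots could share one. A failed final division could therefore give normal DNA content, 11–14 spots and no merozoites, however sharp your stacks are.

I would not submit "nuclear division complete" on these data. Record the counts as Hoechst foci, and count nuclear bodies on Giemsa smears of the same cultures. If the stains agree in controls but the mutant has clearly fewer Giemsa nuclei, that points to a nuclear division defect. Giemsa can merge crowded nuclei, so image the envelope before depositing either term as definite.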